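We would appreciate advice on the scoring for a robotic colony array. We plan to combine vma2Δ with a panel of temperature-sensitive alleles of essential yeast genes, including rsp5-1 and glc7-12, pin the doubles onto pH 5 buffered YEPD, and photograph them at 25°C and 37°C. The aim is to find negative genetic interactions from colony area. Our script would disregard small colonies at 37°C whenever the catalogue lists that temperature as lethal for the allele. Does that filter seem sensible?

Colony size reveals an interaction only relative to how the single mutants grow under the same conditions. Rich medium buffered to pH 5 somehow allows rsp5-1 and glc7-12 to grow at 37°C, whereas either one combined with vma2Δ grows very poorly. Your filter would discard both real interactions. Other alleles in the panel may be rescued as well, so check them individually.

Begin by spotting ten-fold dilutions of the conditional singles and wild type on buffered and unbuffered YEPD. Incubate at 25°C and 37°C for at least three days, and note which mutants grow at 37°C only with buffer.

Isolate independent doubles at 25°C. Arrange the array so that each shares a plate with wild type, vma2Δ and its own conditional parent, and image at both temperatures. Where that parent fails to grow, mark the 37°C comparison as uninformative. Where it grows, you can score a further defect, although any claim about protein activity needs a direct assay.

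Remove the catalogue filter and score each double against the measured areas of both singles on its plate.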